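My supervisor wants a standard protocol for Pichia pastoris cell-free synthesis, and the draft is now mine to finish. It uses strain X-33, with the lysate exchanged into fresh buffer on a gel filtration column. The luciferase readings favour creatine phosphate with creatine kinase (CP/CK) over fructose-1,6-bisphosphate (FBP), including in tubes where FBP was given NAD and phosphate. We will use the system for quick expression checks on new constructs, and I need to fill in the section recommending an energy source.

The supplemented tubes make it look as though FBP had a fair chance, but all of them contained filtered lysate. Unlike CP/CK, FBP only works through endogenous glycolysis. The column probably takes away small molecules involved in that, nobody has pinned down which, and NAD plus phosphate does not seem to make up the loss.

What matters most, then, is remaking the lysate without the column. That can flip the outcome, with FBP making around twice as much protein as CP/CK. The figure is tentative and might shrink against well-tuned CP/CK, so I will check it here.

First I need washed cells, resuspended at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. I will break them cold with 0.5 mm zirconia beads, trying two 15-second bursts, and clear the lysate at 1,500 g for five minutes followed by 8,000 g for ten.

Only an aliquot goes over the column. Two lysates and two sources give me four conditions, each with 35% lysate, 20 mM energy source, our usual luciferase and its own control lacking template.

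I shouldn't carry the old supplements over by habit, especially as NAD can reduce yield in unfiltered lysate. Triplicates of all eight on/off combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate will show which belong in crude reactions.

Then comes a central composite design covering FBP, magnesium, buffer, nucleotides and potassium, with squared and pairwise terms to capture curvature and interactions. I will build it around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. CP/CK deserves equal, separate tuning.

After checking lack of fit and predicted R², I will verify the recipes in lysates from separate cultures. Unless CP/CK still comes out ahead, the protocol will specify crude lysate and FBP.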